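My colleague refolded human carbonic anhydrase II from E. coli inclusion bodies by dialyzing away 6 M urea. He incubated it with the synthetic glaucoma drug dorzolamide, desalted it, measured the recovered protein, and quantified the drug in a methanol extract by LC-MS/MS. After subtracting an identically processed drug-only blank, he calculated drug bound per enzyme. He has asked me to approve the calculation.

A hasty occupancy figure overstates binding when the protein has brought the measured compound along from its host. That can happen with ATP and ADP even after urea and dialysis, and it calls for extracting protein that received no ligand.

Here, however, the analyte is dorzolamide. E. coli does not make it, and the enzyme first met it in the assay, so the drug-only blank covers the relevant background. I approve the calculation as it stands: (moles in sample − moles in blank)/moles of recovered enzyme. Any dissociation during desalting makes this a lower bound.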